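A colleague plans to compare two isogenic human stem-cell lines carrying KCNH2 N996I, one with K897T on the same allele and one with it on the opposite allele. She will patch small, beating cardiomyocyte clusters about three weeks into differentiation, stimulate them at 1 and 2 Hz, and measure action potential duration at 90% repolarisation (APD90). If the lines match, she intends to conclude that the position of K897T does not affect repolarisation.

The plan needs spontaneous recordings. With these variants, in immature clusters of one genetic background, a duration difference can be visible during spontaneous beating and undetectable under pacing. Probably one line drifts to a more depolarised voltage before each natural beat, and the stimulus arrives before that drift develops.

She should prespecify both spontaneous and paced APD90, correcting for two tests. Each recording should begin unstimulated, in perforated patch without holding current. From at least ten consecutive beats, she should average APD90, cycle length, upstroke velocity and take-off potential, the voltage just before the upstroke. If the longer-duration line beats more slowly, she should compare clusters at overlapping cycle lengths, since slow beating usually lengthens APD90.

She can then pace at 1 Hz and report the fraction captured in each line. At about 2 Hz, slower-repolarising clusters can stop following, leaving a sample biased towards short action potentials.

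I recommend going ahead with the spontaneous recordings added, and reporting both endpoints before calling the lines alike.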